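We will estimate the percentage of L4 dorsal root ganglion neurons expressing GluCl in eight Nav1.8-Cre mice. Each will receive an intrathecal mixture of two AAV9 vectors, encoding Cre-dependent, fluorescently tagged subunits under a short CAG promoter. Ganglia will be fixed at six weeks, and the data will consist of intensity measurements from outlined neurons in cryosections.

Because this system immunostains weakly despite forming functional channels, we will first compare anti-GFP intensities with identically imaged uninjected tissue, reserving adjacent sections RNase-free. Antibody counts will stand only if positives form a distinct group, the remainder match uninjected neurons, and moving the threshold changes little. Injected Cre-negative mice will be scored alongside to measure leak under either method. If staining fails these criteria, we will perform RNAscope with an eGFP probe, set the cutoff at the negative-control probe's mean plus two standard deviations, and report the percentage positive for either subunit's tag mRNA.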